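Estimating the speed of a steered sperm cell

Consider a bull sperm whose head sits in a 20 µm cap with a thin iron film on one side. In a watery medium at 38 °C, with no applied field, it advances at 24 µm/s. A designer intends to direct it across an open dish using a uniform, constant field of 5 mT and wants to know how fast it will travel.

The usual approach keeps the speed at 24 µm/s and lets the field set direction, but this wrongly treats the flagellum as a fixed motor. Under steering, the cell travels farther per beat at the same frequency, probably because restraining the head's sideways swing changes the waveform. Such responses can matter as much as drag. Multiply field-free speed by 1.6, giving about 38 µm/s, and expect little more at 10 mT. Because supporting evidence is sparse, confirm the factor by tracking individual cells while switching the field on and off.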